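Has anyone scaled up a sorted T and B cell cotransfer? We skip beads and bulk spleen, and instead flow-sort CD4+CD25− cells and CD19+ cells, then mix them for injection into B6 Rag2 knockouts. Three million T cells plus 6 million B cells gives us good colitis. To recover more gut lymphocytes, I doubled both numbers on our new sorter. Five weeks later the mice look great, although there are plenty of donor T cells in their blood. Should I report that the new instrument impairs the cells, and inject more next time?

Blaming the sorter could mistake active regulation for damaged cells, and injecting more may just give you more healthy mice. You now transfer 6 million conventional CD4 cells and 12 million B cells. A CD25-negative gate also admits some Foxp3+ cells. Together, these can rebuild Tregs, partly through conversion of conventional cells, whereas 2–3 million T cells generally cannot. Your mixture has the same essential ingredients as a protective dose of CD25-depleted spleen, even though you kept the ratio constant.

Here is how I would check.

1. Stain an aliquot of the final mixture for CD4, CD25, Foxp3 and CD19. Multiply each fraction by the viable cells injected. Suspect protection with about 6 million conventional CD4 cells, 10 million B cells and Foxp3 in about 1% of CD4 cells.
2. From one sort on the new instrument, set up your original mixture, the doubled mixture, and 6 million T cells alone. Disease in the first and third groups only would clear the sorter.
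3. Bleed on days 14 and 28. By day 28, Foxp3+ cells at roughly 3–4% of CD4 cells suggest disease, and 8–9% suggest protection. These are only loose guides.
4. Take colons around day 28, keeping your humane endpoints in force. Mice can gain weight and carry plenty of Tregs while having severe colitis. Converted Tregs may be more informative, and you can follow them by congenically marking Foxp3-negative input cells.
5. For routine harvests, return to 3 million T cells and use more recipients. If you need the larger T cell dose, omit the B cells. If you need both, sort out Foxp3+ cells using reporter donors, but monitor closely because deaths can occur before four weeks.

The evidence behind these numbers is thin, and intermediate doses are unmapped. Your flora and gating may shift the boundary, so let the side-by-side pilot settle your dose.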